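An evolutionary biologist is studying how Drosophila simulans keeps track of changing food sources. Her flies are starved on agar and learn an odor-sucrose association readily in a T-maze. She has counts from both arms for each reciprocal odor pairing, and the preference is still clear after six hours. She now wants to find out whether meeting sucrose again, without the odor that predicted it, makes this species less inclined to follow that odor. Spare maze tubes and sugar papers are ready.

A choice score after sugar re-exposure depends on where the sugar was encountered. In D. melanogaster, sucrose in a housing-type agar vial weakens learned approach, while sucrose in maze tubes, or accompanied by a novel odor, leaves it intact.

Suppose R flies choose the rewarded odor and U choose the other. The index is P = (R − U)/(R + U). Averaging reciprocal pairings balances innate odor bias. Handling and ordinary forgetting affect both treatment groups, so the effect of sugar is D = P(plain paper) − P(sucrose).

D can approach zero either because the memory is resistant or because the setting does not allow weakening. Using the spare maze tubes would confuse these explanations and could suggest a false species difference. Simply choosing somewhere unlike the training site does not solve this. Vials work even for flies trained in vials, so the procedure should copy the housing itself.

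1. Keep flies before and after training in 25 ml vials with 3 ml of 1% agar and filter paper, at about 23°C and 60% humidity.
2. Line matching vials with dried-sucrose paper or plain paper. Add no odor, and do not substitute arabinose or ordinary food.
3. Three hours after training, expose the groups in parallel for five minutes, alternating their order between runs.
4. Return them to sugar-free agar and test in the T-maze at six hours.
5. Collect at least ten reciprocal pairs per condition, confirm that the controls remember, and estimate D with a confidence interval.
6. Include groups given five minutes of ordinary food, or sucrose three hours before training. A drop in either raises the possibility of satiety.

A clearly positive D with those checks satisfied indicates reduced memory expression, without establishing erasure. The evidence comes from one laboratory, covers about a day, and may not transfer to D. simulans. Run D. melanogaster alongside as a positive control, and check for stray odors before interpreting a null result.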